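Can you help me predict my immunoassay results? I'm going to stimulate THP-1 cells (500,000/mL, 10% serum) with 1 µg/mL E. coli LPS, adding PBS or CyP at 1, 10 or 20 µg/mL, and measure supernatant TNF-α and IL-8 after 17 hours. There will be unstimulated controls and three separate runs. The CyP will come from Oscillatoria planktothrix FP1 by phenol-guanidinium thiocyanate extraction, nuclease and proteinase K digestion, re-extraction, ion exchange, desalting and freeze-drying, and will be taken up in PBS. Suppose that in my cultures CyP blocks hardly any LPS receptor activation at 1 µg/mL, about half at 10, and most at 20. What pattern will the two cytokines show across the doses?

Each immunoassay measures cytokine protein accumulated over 17 hours, which depends on the number of producing cells and how strongly they were stimulated. TNF-α and IL-8 both lie downstream of TLR4 and NF-κB, so blocking the receptor should lower both.

Cell death could give the same pattern with no antagonism at all. To imitate the stated blockade, however, the preparation would have to disable about half the cells at 10 µg/mL and most at 20, within the first several hours, when much of the TNF-α is made. Phenol and guanidinium are the obvious candidates, but ion exchange, desalting and freeze-drying should leave very little. Even a residue of 1% by weight would supply only 0.2 µg/mL, far below toxic levels. CyP itself is an LPS-like glycolipid with little reason to kill cells at these doses in 10% serum. Toxicity is therefore unlikely, and an endpoint viability stain would confirm that.

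The opposite risk is that real inhibition is hidden. LPS at 1 µg/mL is a strong stimulus, so halving receptor activation need not exactly halve secretion, and abundant IL-8 can exceed the assay range. The first effect could soften the fall at the middle dose, but is unlikely to erase the trend when most activation is blocked. The second is handled by diluting samples into the standard curve. If CyP were simply inactive, all doses would match LPS plus PBS.

The expected result is a dose-dependent fall in both cytokines. Unstimulated cells should give little TNF-α and a low IL-8 baseline, while LPS plus PBS raises both strongly. CyP at 1 µg/mL should leave them near that maximum, 10 µg/mL should reduce the induced amounts by very roughly half, and 20 µg/mL should give the lowest values, approaching but probably remaining above baseline. The two percentages need not match exactly.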